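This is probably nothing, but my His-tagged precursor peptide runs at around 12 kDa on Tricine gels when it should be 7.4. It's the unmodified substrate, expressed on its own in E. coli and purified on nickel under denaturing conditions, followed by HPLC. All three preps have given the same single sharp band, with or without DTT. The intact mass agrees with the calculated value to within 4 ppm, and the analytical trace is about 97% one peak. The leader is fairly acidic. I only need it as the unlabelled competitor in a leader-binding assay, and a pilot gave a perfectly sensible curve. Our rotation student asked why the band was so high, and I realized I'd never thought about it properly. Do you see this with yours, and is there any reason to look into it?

This is common for precursor peptides, and there's no reason to look into it. An apparent 12 kDa is quite plausible for an acidic 7.4 kDa peptide.

For your rotation student, the explanation is that a gel reports size accurately only when the sample binds SDS and moves as the markers do. Yours probably differs in two ways:

1. The acidic leader binds less SDS, because its negative charges repel the detergent. That usually slows migration and is likely to be the main effect.
2. The peptide is short, so local features, including the His tag, have a disproportionate influence that would average out in a larger protein.

The intact mass within 4 ppm is much better evidence of identity than the band position, and the HPLC trace establishes that it's clean enough for a competitor. Carry on with the binding assay, using the calculated mass of the tagged peptide for concentrations. A line in the protocol saying that it runs at about 12 kDa will save the next person wondering.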